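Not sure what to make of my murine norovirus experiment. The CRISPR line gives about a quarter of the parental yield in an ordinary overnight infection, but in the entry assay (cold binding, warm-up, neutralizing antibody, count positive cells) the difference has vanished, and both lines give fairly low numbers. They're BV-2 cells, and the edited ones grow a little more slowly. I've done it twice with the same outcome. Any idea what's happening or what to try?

My best bet is that the edit affects something after entry. Counting positive cells tells you how many became infected, whereas overnight yield also reflects virus production, release and further spread. However, with low counts in both lines, I wouldn't call entry normal yet.

These are the possibilities, likeliest first:

- The defect is in replication or release. Infect at an MOI of 5, wash, and titer cells and supernatant separately at 0, 8, 12 and 16 hours. Less virus per positive cell supports a later defect, while a normal total with less in the supernatant points to release.
- The entry assay is too close to background. Cold binding is inefficient, and BV-2 cells are easily washed off. Wash gently, bind for an hour, and raise the input until about 10 to 20% of parental cells are positive without antibody. Fix at around 10 to 12 hours, before cells die or virus spreads.
- There are fewer edited cells. Slightly slower growth is unlikely to explain fourfold alone, but it can contribute. Count spare wells at infection and harvest, and adjust seeding and MOI accordingly.
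- The assay hides a real entry difference. Late antibody addition lets a slower line catch up, while early addition leaves both near baseline. Suspect the latter if counts are good without antibody. Escape timing depends on the antibody and, for some viruses, lags well behind uptake or even genome release, so measure it with your own reagents. Try warming for 0, 5, 15, 30, 60 and 120 minutes, extending if counts are still rising. Normalize each line to its own no-antibody wells and compare them where the parental line reaches about half.

The quickest way to separate these is to infect equal cell numbers at 37°C at two or three doses, then measure both percent positive and yield at about 12 hours. Equal percentages with lower yield indicate a later defect, fewer positives suggest an early block, and no difference in either points to spread or cell growth. Run the cold assay alongside with uninfected, no-antibody and time-zero antibody controls, the last of which should be nearly blank.

If it stays ambiguous, transfect viral RNA to bypass entry, controlling for transfection efficiency. Before attributing the phenotype to your gene, confirm it by rescue or with an independent clone, since BV-2 clones can differ regardless of the edit.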